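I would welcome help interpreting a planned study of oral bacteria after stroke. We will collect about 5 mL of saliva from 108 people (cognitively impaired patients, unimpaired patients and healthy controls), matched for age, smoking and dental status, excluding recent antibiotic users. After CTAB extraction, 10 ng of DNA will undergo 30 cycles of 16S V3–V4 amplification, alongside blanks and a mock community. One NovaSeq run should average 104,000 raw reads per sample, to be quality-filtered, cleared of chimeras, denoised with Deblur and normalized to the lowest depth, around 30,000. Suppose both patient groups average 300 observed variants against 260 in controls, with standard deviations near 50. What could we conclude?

You could conclude that both stroke groups have higher observed salivary richness than matched controls, by about 40 variants or 15%, with no sign that richness distinguishes cognitively impaired from unimpaired patients.

The difference is about 0.8 standard deviations. Assuming roughly 36 people per group, its standard error is about 12 variants, giving a rough 95% confidence interval of 16 to 64 for each comparison with controls. That corresponds to a p value near 0.001 and would survive correction for three pairwise tests. The interval between the patient groups would be roughly 24 variants either side of zero, so a large difference linked to cognition is unlikely, although a small one remains possible.

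With richness, it is natural to ask whether 30,000 reads leave too many rare organisms unseen. To distort this comparison, depth would need to differ between groups or be so low that much of each community went unsampled. Here every sample is reduced to the same depth, with about a hundred reads per observed variant on average. A variant making up just 0.01% of the community would yield about three reads and be sampled roughly 95% of the time. Some rarer variants will be missed or filtered out, but the same threshold applies to everyone. Your depth is ample for this comparison.

Matching and excluding recent antibiotic users address several major influences on oral bacteria, and a single run avoids differences between sequencing runs. With the blanks and mock community behaving as expected, I would report the group means, differences and confidence intervals as observed richness at 30,000 reads. Because saliva is collected after the stroke, describe the finding as an association: stroke patients carry more detectable salivary variants than controls, whether or not their cognition is impaired.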